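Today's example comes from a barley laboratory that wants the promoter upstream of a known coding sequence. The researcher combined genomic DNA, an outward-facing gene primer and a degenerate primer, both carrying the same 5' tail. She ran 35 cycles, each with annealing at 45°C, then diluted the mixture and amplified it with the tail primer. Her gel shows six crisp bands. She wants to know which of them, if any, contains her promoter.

A true flanking product needs the degenerate primer to act once, while a product from elsewhere generally needs it to act twice. That difference can make bands trustworthy even in a huge genome. It does so when stringent cycles first enrich the target and a highly degenerate primer then gets only one to three chances to bind. Under those conditions, double events are rare, and counting possible binding sites badly exaggerates the background.

Now look at her program. All 35 cycles annealed at 45°C. There was no stringent enrichment, and the degenerate primer could bind throughout. Any fragment that acquired it at both ends early on then multiplied exponentially. So the conventional suspicion is right here. A crisp band could come from anywhere in the barley genome, and she should sort the products by ordinary nested PCR.

First, she designs two more outward-facing gene primers, each closer to the unknown DNA than the last. She leaves some known sequence beyond the innermost one, so that she can recognize a real product.

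Second, she dilutes the original reaction about a hundredfold and amplifies at stringent temperature with the first nested primer and the tail primer. Beside it she runs the tail primer alone, because unwanted fragments still carry that sequence at both ends.

Third, she dilutes again and repeats with the innermost primer.

Fourth, she compares those two nested reactions on a gel. If the primers' 5' ends lie 70 bases apart, a real product should shorten by 70 base pairs. She sets aside bands that stay put or also appear with the tail primer alone.

Finally, she sequences a band that shifts, checks that it begins with the expected stretch of her gene, and confirms the connection on genomic DNA with a new upstream primer. Only then should she call it her flank.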